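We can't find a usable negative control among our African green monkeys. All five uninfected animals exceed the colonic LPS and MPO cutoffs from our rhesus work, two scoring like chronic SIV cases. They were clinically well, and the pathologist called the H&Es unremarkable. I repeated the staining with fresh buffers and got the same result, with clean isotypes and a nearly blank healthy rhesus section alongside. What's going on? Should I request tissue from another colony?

Don't request more tissue yet. Healthy African greens can have as much colonic LPS and MPO as some chronically SIV-infected rhesus despite an intact barrier, possibly reflecting resident phagocytes holding LPS locally. Use your five as the baseline and judge change from it, keeping the rhesus as your technical negative.

1. Stain colon for claudin-3 and a distant node, such as the axillary, for LPS, alongside chronic SIV rhesus tissue. Continuous epithelium and nearly blank nodes support using these controls.
2. Check the staining at high power, since clean isotypes don't exclude cross-reactivity. If it is diffuse or epithelial, retitrate on African green tissue and cross-check with calprotectin and 16S in situ hybridisation, though LPS can persist without intact bacteria.
3. Compare necropsy and fixation records. Delayed fixation can let luminal bacteria spread, and fixation length alters staining, so use matched blocks and exclude the lumen.

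If you find epithelial breaks or abundant nodal LPS, I would screen for enteric infections and request a few blocks from another colony, to separate colony from species effects.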